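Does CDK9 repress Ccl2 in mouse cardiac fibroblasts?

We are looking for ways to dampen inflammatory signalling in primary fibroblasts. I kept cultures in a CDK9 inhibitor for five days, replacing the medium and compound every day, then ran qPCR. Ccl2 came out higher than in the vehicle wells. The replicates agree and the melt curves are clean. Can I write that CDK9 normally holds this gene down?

Not yet, because a gene that dropped on the first day and later overshot would give the same result.

There are two ways to be misled. Inhibition can fade despite fresh compound: zebrafish larvae in flavopiridol can regain phosphorylation of the CDK9 target, polymerase II Ser2, within about three days, while an initially reduced transcript ends up elevated. Alternatively, the transcript alone can recover, as MCL1 can within a day in human cancer cells given CDK2/9 inhibitors. A blot on day five therefore cannot settle your question. The evidence comes from few systems, so establish the timing in your fibroblasts.

1. Repeat the treatment and harvest RNA and protein at about 2, 4, 24, 72 and 120 hours, each with its own vehicle wells. If cells are scarce, drop the middle times and protect the early ones.
2. Probe each lysate for phospho-Ser2, total polymerase II, CDK9 and a loading control. Without total polymerase, a weaker band could simply mean less polymerase.
3. Calculate (phospho-Ser2/total polymerase in treated cells) ÷ (the same quantity in vehicle cells). A value that dips and then approaches one points to adaptation. Compare CDK9 abundance alongside it, but do not require an increase, since the protein can stay level or decline in treated mammalian cells.
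4. Look at Ccl2 in the first samples where that value is well under one. A decrease suggests that CDK9 supports expression, making your late increase a possible rebound. An increase is compatible with repression.
5. Test the same direction with siRNA or another genetic approach, and quantify the remaining CDK9 protein. A negative result means little if most of it survives.

For now, you could write: "Ccl2 was elevated after five days of exposure. Kinase activity may have recovered, and the increase may be compensatory."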